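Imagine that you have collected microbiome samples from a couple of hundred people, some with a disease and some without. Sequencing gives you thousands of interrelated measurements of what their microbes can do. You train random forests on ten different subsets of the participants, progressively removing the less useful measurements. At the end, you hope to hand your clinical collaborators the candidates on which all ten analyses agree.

Notice that nine successes out of ten earn a feature nothing. Your importance metric can therefore decide whether any candidates remain, even when accuracy hardly changes. SHAP sounds more principled, but start with Gini: average it over roughly 20 forests in each subset, keep what lies above the knee, and intersect. Expect better agreement, but test that against SHAP on the same subsets, since not every group finds it. Finally, look back through your pruning rounds. Easily separated classes need only a few predictors, so informative features can vanish while performance stays excellent.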